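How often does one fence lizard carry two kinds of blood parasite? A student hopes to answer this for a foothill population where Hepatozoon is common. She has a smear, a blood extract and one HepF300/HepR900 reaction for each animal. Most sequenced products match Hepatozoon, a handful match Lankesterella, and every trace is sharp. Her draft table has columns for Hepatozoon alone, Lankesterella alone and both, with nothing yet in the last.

Suppose Lankesterella and Hepatozoon start at L and H copies and multiply by factors a and b per cycle. After n cycles, their ratio is roughly (L/H) × (a/b)^n. These primers favor eimeriorinids such as Lankesterella, so a exceeds b, and even scarce Lankesterella can supply the whole visible trace. The advantage is unmeasured, though known mixtures can test it.

A Lankesterella read consequently leaves Hepatozoon unknown. Run hemogregarine-specific PCR or melt-curve qPCR on those lizards, and enter verified positives under "both." Visible gamonts also establish hemogregarine infection, whereas an empty smear settles nothing.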